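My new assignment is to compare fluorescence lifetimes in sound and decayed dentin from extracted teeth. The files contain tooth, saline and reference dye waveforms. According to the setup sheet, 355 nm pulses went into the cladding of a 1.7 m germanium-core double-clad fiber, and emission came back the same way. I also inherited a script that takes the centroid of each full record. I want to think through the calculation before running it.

Each record forms as the laser excites first the fiber and then the tooth. The fiber glows mainly at its entrance, probably because ultraviolet light in the core is quickly absorbed while cladding light barely overlaps it. I should therefore see a burst, a lull, and dentin emission about 17 ns after the burst. Their spectra overlap, but that round trip separates them.

The script averages both together. A burst fraction f advances the centroid by roughly f × 17 ns, so even 5% costs nearly a nanosecond. Dimmer dentin would suffer more, and I could mistake brightness differences for lifetime differences.

I will locate the pulse missing from saline and gate from the preceding lull through five to seven lifetimes. After removing the baseline, I will compute τ = ΣtI(t)/ΣI(t) − t₀ on that signal, taking t₀ as the dye's gated centroid minus its known lifetime in each channel.

This behavior is not established for every fiber. I need an unsaturated burst and flat saline inside the gate, and I will subtract the blank if a tail remains.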